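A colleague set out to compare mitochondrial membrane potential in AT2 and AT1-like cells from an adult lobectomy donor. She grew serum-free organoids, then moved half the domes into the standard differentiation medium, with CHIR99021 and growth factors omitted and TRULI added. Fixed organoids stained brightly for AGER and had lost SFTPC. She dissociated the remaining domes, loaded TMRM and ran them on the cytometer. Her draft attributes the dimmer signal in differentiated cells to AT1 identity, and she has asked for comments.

The dim signal could reflect injury. Combining factor withdrawal with LATS inhibition gives impressive staining, but adult organoids can turn compact and vacuolated, and their cells are then hard to separate unharmed. Damaged cells lose membrane potential whatever their identity.

I would repeat the experiment without taking anything out of the medium. Give ten-day organoids TRULI, starting at 10 µM, in full expansion medium for seven days, refreshed every two or three. They should continue growing and produce strongly AGER-positive cells among AT2 cells.

Release them with TrypLE at 37°C, triturating and checking at four-minute intervals for as long as half an hour. Once most cells are single, wash them cold, then rewarm before adding TMRM. Compare live AGER-positive and AGER-negative singlets from that suspension, and require a clear response to an uncoupler.

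Support for better health comes from appearance, growth and handling, so she should check live recovery herself and compare her AGER gate with stained intact organoids. The revised draft should call these cells largely transitional.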